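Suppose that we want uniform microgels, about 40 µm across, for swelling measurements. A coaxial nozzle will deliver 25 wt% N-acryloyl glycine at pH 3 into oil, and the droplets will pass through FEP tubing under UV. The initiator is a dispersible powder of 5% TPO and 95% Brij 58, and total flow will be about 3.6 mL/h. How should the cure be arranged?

One ingredient drives this reaction, and it is natural to add plenty. Yet useful output often peaks at moderate drive, because unwanted effects grow alongside the wanted one. Microscopists who enlarge cells in a swelling gel find that prolonged anchoring to the gel leaves dense structures underexpanded, probably through overfixation.

Here the drive is the powder, and uniformity is at risk. Just 0.1 wt% gives small, widely varying particles, probably because Brij 58, a surfactant, lowers interfacial tension until the nozzle jets instead of dripping. A film test would give no warning.

Use the lowest loading that gels, and rely on concentrated monomer and time. At 25 wt% monomer, 0.001 wt% powder cures droplets in about 20 minutes. Disperse 10 mg in 10 g of water, add 10 mg of this stock per gram of aqueous phase, and illuminate 1.2 mL of tubing. Check conversion by FTIR, and size about 100 particles, aiming for a coefficient of variation below 10%.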